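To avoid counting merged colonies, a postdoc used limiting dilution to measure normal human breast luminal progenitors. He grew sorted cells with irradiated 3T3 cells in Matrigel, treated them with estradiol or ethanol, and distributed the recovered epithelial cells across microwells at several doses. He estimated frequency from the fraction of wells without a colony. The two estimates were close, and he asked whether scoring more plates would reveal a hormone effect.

Two estimates can converge because both cultures were stimulated before dilution began. Irradiated fibroblasts raise progenitor frequency nearly twofold, about as much as estradiol does, and the hormone adds little on top. More plates would only measure that compressed difference more precisely.

He should change the gels and keep his readout. After measuring input frequency, he should seed 50,000 progenitors per 96-well gel without fibroblasts, a density at which they can maintain themselves. In phenol red-free conditions, a week with pituitary extract is followed by an extract-free week of ethanol or 10 nM estradiol, each with or without 500 nM fulvestrant. All readout microwells should receive feeders. He should look for a stable ethanol baseline and a gain that fulvestrant blocks.

Spare gels should be tested for PGR, GREB1, H19 and ESR1 at 24 hours, and possibly on treatment day seven. PGR tends to rise, yet responsive cultures can leave PGR and TFF1 unchanged.

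Findings are few and inconsistent across labs, so he should also run density-matched gels containing 200,000 feeders to test this explanation.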